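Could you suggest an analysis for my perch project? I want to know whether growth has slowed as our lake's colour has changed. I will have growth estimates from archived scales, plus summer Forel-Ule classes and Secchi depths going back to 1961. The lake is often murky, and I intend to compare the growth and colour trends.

First drop off-scale values and count, year by year, the turbid samples and how many reach class 12. Some old coastal records lack classes 12-21 for years despite turbidity, so a trend could mistake changed methods for browning. That evidence is thin and doesn't cover lakes, and the turbidity cut-off (Secchi depth 2 m or less) is coastal too, so check your own record.

If you find such a gap, seek equipment records. Unless they settle which colour sets were used, compare growth with colour both including and excluding those years, and call the trend across them unresolved.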